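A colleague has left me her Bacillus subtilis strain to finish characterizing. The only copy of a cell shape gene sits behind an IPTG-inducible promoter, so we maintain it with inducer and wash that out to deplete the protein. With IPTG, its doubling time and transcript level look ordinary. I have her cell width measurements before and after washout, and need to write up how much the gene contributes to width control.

What am I treating as normal here? It is the culture with IPTG, yet those cells also run the gene from a foreign promoter. Adding inducer doesn't restore native regulation, and the right average amount of RNA doesn't guarantee the right width. Neither does dividing on time. If the induced cells are already too wide, washout shows only the further widening, and I would give the gene too little credit.

So I need two more strains on the microscope: the unmodified parent, and her strain with a native-promoter copy inserted at amyE. I'll grow all three with and without IPTG and measure widths across independent cultures.

Induced width over parental width gives me the starting defect. Depleted over induced gives the washout effect, and multiplying them gives the total. I'll report each, adjusted if IPTG alters the parent.

If induced cells are abnormal and the amyE copy fixes them, that difference counts toward the gene's role. If it doesn't, I'll check the added copy, downstream genes and stray mutations. An independently built strain should agree before I write.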